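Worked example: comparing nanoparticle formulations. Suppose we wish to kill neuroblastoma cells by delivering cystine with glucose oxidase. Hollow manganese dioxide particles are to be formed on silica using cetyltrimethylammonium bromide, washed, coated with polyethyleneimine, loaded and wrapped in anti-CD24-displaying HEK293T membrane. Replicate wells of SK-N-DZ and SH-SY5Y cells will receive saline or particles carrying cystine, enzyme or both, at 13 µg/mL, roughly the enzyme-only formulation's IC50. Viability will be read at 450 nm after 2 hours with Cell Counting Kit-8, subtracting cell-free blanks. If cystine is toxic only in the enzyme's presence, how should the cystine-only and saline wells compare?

Cells normally reduce imported cystine to cysteine using NADPH, much of which comes from glucose through the pentose phosphate pathway. Glucose oxidase consumes glucose and generates hydrogen peroxide, which cuts the NADPH supply while raising demand. Cystine can then accumulate and cause disulfide stress. Without the enzyme, cells should handle this small addition easily, as they do the cystine already in their medium.

The cystine-only wells also receive the carrier, which saline wells do not, so we should ask whether it could kill cells by itself. Cetyltrimethylammonium bromide and exposed polyethyleneimine can damage membranes, and manganese is toxic at sufficient doses. Here, however, the surfactant is washed out, the polymer is covered by membrane, and the whole formulation is only 13 µg/mL, a modest dose for coated manganese dioxide. That dose was set by the potency of an enzyme that produces peroxide continuously, so it gives no reason to think the shell is near its own toxic range. Substantial carrier toxicity is unlikely, and these very wells would reveal it. Cell-free blanks account for absorbance from the particles.

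With saline set to 100%, enzyme-only wells should read around 50%, and the combination lower. The cystine-only wells should give about the same blank-corrected absorbance as the saline wells, close to 100% viability in both cell lines.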